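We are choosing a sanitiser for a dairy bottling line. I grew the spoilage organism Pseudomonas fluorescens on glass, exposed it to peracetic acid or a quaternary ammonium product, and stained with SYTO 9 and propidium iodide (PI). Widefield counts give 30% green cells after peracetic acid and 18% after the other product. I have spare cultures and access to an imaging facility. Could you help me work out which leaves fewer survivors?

Hold off on ranking them. SYTO 9 can bind the cell perimeter as well as nucleic acids, and PI does not displace it there. A damaged cell that has apparently lost its nucleic acids stays PI-negative and keeps a green outline, which looks solid in widefield images. Your 30% and 18% are therefore ceilings on survival among imaged cells, and the red fractions are floors on damage.

The evidence is qualitative, mainly from ethanol-treated Staphylococcus aureus, and other labs' results are mixed. Test your organism with both products, giving most effort to the green cells.

1. Image both treatments, untreated cells and killed cells with enough resolution to separate rim from interior, preferably by structured illumination.
2. Score the channels separately, since merged colour can hide double staining. Green interiors without PI are intact (I). Red interiors are damaged (R), whatever their rims show. Hollow green rings without PI are also damaged (H).
3. Calculate I/(I+R+H) for each sanitiser. Calling rings live inflates this by a factor of 1+H/I. If half the green cells after peracetic acid were hollow, 30% would become 15%, which could reverse your ranking.
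4. Image one field after adding DAPI, again after PI, and again after SYTO 9. Empty cells should appear only in the last image, as rings. SYTO 9 goes last because 405 nm light excites it too. FM 1-43 can confirm that the rim lies at the membrane.
5. Neutralise the sanitisers, recover the cells and count colonies, because an intact membrane does not prove viability.

Watch for red shells around green interiors, which suggest extracellular nucleic acids on intact cells. If these are common, the ceilings and floors no longer hold.

Scanning electron microscopy will not settle this, since damaged cells often look normal. Nor will DAPI with PI alone, which drops empty cells from the total.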